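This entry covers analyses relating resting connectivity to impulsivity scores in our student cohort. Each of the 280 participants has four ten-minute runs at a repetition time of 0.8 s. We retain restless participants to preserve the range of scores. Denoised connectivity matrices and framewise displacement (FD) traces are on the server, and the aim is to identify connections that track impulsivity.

Retaining restless participants means retaining jerks, jitter and slow fluctuations, which mean FD cannot tell apart.

1. Capture size and spikiness with each run's FD mean, median, standard deviation, skewness, log maximum, and gamma shape and log scale.
2. Capture rhythm with a maximal overlap wavelet transform. Keep the variance fraction in levels 4–6 (about 0.01–0.08 Hz) and the log variance ratio of levels 1–3 to level 7.
3. Capture persistence with wfbmesti's three Hurst estimates.
4. Average across runs, because single runs are noisy. Standardize across participants and extract principal components, checking split-half loadings for stability.
5. Regress five components from connectivity, then predict the residuals from the features using partial least squares with permutations. Add components until prediction fails, because the number needed can vary by pipeline.
6. Test impulsivity against features and components, since even minor components can track a trait.
7. Report the effect adjusted for mean FD and for the components, because fuller adjustment can remove real trait variance. Breathing and global signal remain possible explanations.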